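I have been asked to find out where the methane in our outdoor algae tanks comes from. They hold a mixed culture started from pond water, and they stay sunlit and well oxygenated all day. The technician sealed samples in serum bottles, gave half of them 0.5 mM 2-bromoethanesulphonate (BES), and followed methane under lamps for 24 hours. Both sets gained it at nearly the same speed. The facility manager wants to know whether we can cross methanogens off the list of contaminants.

I cannot cross them off yet. BES inhibits methanogens, but in oxygenated lake water it can also raise methane production, sometimes many-fold, without any detectable methanogen activity. Whether our culture responds that way needs testing.

What the technician measured is control rate − BES rate = eM − S, where M is methanogenic production, e is the fraction inhibited, and S is the extra net production BES causes elsewhere. The terms could cancel even if inhibition were complete, so matching rates put no ceiling on M.

My priority is therefore to look for the methanogens themselves. I will repeat the incubation and measure mcrA and methanogen 16S rRNA genes and transcripts at the start and end, especially in untreated bottles. Finding none, with adequate detection limits, would support a minor role. Expression plus a drop under BES would support a contribution of unknown size.

Around those assays I need four more things.

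1. I will run both treatments in light and darkness, add bottles at about 500 µmol photons per square metre per second, and check for abiotic production in sterile filtrate with and without BES. Similar rises under BES and strong light would hint at phototrophs, although light also suppresses methane oxidation.

2. I will sacrifice triplicates several times during the first day, track oxygen, and compare slopes with two-sided tests. Longer runs will need piecewise regression.

3. I will normalize transcripts to recA for phnJ (methylphosphonate cleavage), pmoA (oxidation), and the pigment synthesis reductases DPOR and COR. Higher DPOR and COR under BES would warn that other organisms are responding, though their link to methane is only correlational.

4. I will calculate each source's carbon isotope signature from concentrations (C) as δsource = (Cfinal × δfinal − Cinitial × δinitial) / (Cfinal − Cinitial), assuming negligible oxidation. A light value will not identify methanogens, because BES-stimulated methane can be light too.

Stimulation varies, so I will repeat this on other dates and apply no fixed correction. Today I can report only that BES had little net effect.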